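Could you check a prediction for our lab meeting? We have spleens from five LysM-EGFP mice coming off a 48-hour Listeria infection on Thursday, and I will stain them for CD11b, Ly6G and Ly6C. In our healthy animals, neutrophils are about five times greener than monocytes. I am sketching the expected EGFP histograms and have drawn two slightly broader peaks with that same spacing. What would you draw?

Draw two largely overlapping peaks, with a brightness ratio near one. EGFP reports lysozyme promoter activity, and in established splenic Listeria infection, neutrophils and inflammatory monocytes express similar levels. Your resting cutoff would therefore mislabel cells.

The evidence is limited and qualitative, so check on Thursday alongside uninfected spleens at identical settings. Ignoring EGFP, gate CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes. Overlay their EGFP histograms and divide the neutrophil median by the monocyte median for each mouse. If only the controls separate, call infected-spleen cells identified solely by EGFP myelomonocytic.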